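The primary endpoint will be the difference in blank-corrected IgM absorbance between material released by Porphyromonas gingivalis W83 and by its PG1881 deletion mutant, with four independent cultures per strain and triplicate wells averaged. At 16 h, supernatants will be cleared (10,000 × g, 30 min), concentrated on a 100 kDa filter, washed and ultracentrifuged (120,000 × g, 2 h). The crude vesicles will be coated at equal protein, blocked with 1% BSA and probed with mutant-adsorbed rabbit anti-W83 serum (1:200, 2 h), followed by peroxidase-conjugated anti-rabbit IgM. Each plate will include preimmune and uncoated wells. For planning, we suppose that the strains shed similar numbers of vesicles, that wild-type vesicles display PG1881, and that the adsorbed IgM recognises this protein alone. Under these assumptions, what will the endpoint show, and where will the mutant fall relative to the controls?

Specific signal requires both PG1881 on the well and IgM that recognises it. Wild-type vesicles supply the antigen, whereas mutant vesicles do not. Because the strains shed similar numbers of vesicles and are coated at equal protein, the wells should carry comparable amounts of material, so a difference will reflect its composition.

Ultracentrifugation can pellet protein aggregates along with vesicles, which raises the question of whether these could supply the signal. Aggregates of other proteins would not be recognised by IgM specific for PG1881. Any nonspecific stickiness should be similar in the two identically processed preparations, would also appear with preimmune serum, and would largely cancel between strains. Aggregates containing PG1881 could add signal only in the wild type, but that is still PG1881-dependent binding to released material, which is what the endpoint measures. Since wild-type vesicles are taken to display the protein, aggregates could alter the size of the difference somewhat without changing its direction or meaning.

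Triplicate wells will be averaged to give one value per culture, and the wild-type minus mutant difference will be reported with a confidence interval based on four cultures per strain. Its magnitude will depend on antibody titre, coating and development time, so it cannot be specified in advance. Uncoated wells will show binding to the blocked plastic, and preimmune wells will show background binding to the coated material.

Under the stated assumptions, the endpoint will be positive, with wild-type material giving clearly higher IgM absorbance than mutant material or either control. The mutant will fall at background, about level with the preimmune wells and at or just above the uncoated wells, leaving it close to zero after blank correction.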